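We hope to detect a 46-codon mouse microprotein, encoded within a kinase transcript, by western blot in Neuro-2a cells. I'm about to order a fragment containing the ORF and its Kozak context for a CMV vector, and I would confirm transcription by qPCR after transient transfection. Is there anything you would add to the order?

Transcription can be strong while a microprotein stays undetectable. In HEK293T cells, a plasmid with the bare human SEP53BP1 ORF behaves that way, and restoring its native leader brings up protein, especially once the upstream AUGs are mutated. Whether this carries over to your mouse ORF is open, so treat it as your starting design. Order a second fragment with the complete native leader, every upstream AUG changed to GCG, and the same 3′ end. Measure its protein and mRNA in Neuro-2a cells, using your minimal clone and empty vector as controls.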